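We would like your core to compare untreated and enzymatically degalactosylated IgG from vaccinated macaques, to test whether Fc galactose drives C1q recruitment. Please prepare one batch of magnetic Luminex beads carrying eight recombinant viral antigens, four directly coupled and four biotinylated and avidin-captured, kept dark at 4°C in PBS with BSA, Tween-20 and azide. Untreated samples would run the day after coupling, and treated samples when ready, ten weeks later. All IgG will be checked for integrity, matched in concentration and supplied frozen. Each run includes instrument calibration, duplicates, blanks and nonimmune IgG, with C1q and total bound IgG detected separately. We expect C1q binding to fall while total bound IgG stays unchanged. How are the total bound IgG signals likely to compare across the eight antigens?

Let's start with the antibody. Removing Fc galactose leaves the antigen-binding sites alone and should barely affect recognition by an ordinary anti-IgG detector. You're checking integrity and matching concentration, and frozen IgG should keep for ten weeks. On equivalent beads, then, I'd expect treated and untreated total IgG to match.

But will the beads be equivalent? One batch removes coupling variation, yet the untreated samples meet day-old beads and the treated samples meet ten-week-old ones. Darkness protects the dyes, azide stops microbial growth, and BSA and Tween limit sticking. None of that ensures that a recombinant viral protein stays folded or assembled in liquid at 4°C. Some of the eight may hold up well, while others lose epitopes or shed subunits.

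Would the attachment chemistry tell us which? Covalent coupling holds a protein on without preserving its shape. Biotin-avidin binding is very tight, but it doesn't protect the antigen's shape either. With different antigens in each group, I can't predict a clean four-against-four split.

Now, would the controls catch this? Calibration checks the reader, duplicates measure precision, and blanks and nonimmune IgG measure background. None measures how much recognizable antigen remains, so bead age is completely confounded with treatment. Less bound IgG would also recruit less C1q, mimicking the result you expect. Dividing by total IgG wouldn't rescue it, because C1q binding depends nonlinearly on how closely the Fc regions are packed.

So I'd expect uneven total IgG signals, with some antigens near their original values and others probably lower in the treated run, for reasons unrelated to galactose. Keep the untreated IgG frozen until the treated samples are ready, and we'll couple the beads then and run both sets side by side on the same plates.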